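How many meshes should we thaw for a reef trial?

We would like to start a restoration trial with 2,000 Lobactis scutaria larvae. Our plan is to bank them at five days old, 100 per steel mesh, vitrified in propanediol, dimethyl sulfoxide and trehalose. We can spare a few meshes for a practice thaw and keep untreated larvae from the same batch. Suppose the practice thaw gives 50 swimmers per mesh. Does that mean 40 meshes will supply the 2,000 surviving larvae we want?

Forty meshes would supply about 2,000 swimmers, but you should not assume those are 2,000 intact larvae. With this protocol, swimmers look and move normally while having only about a third to a half of the usual volume. The likely reason is that larvae crack into pieces that keep swimming, so several swimmers may come from one animal. Getting back fewer than you loaded doesn't rule that out, because deaths can hide the extra pieces.

Run the practice thaw this way.

1. At 24 hours after warming, count normally shaped bodies that swim directionally. Leave out anything stationary, spinning or irregular.

2. Photograph the swimmers and untreated larvae of the same batch and age with a stage micrometer, using a shallow well with a flat meniscus. You need this step because small swimmers pass the first screen.

3. Fit an ellipse to each outline and calculate V = (4/3)πb²c, where b is half the major axis and c is half the minor axis. Don't judge by length, since a same-shaped body with a third of the volume is still about 70% as long.

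4. Compare the histograms and medians. Record swimmers recovered per larva loaded, 0.50 in your example, with volume relative to controls. Don't double or triple the mesh order on the strength of that volume ratio, as it is not an overcount factor.

5. If your target means distinct individuals, vitrify some larvae singly and recover each in its own well. More than one swimmer in a well at 24 hours shows splitting.

Small swimmers are not necessarily doomed, but how well these settle and grow after thawing isn't established. Follow settlement in the practice batch before promising a number of recruits.

For now, write the target as 2,000 swimmers of stated relative volume, and budget 2,000 ÷ 50 = 40 meshes to meet it.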